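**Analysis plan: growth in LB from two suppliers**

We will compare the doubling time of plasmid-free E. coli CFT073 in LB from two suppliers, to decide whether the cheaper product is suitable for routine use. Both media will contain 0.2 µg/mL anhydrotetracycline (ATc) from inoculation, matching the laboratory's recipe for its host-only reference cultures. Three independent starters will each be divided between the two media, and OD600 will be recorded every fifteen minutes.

**Timing of the supplement.** ATc at this concentration slows CFT073 in LB when it is supplied at inoculation to cells carrying pASK-IBA3plus or pASK-IBA5plus, including the empty vectors. Protein growth assays with those plasmids are therefore induced at OD600 0.5. Our cells carry no vector, and this dose does not significantly affect their growth. Postponing the addition would interrupt the curves for no benefit, so ATc will be present from the beginning.

**Estimation.** We will subtract the appropriate sterile-medium blank from each reading. For every culture, we will fit a straight line to ln(OD600) against time, using the same density range within exponential growth. Doubling time will be calculated as ln 2 divided by the fitted slope.

**Comparison and decision.** Each starter will contribute one paired difference between suppliers. We will report the three differences, their mean and its 95% confidence interval, and interpret them as effects of the medium. We will adopt the cheaper LB if the interval excludes an increase in doubling time of more than 10%.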